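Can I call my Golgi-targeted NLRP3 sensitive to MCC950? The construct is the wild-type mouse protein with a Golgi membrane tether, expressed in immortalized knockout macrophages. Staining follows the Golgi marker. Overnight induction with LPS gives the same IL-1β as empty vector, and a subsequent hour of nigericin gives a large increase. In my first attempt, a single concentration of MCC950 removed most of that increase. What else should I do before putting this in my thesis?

Best answer: Your reading is sound, and it just needs replication and a dose curve.

Some targeted fusions, including ones sent to the Golgi, respond poorly to MCC950. That happens when the tag clusters NLRP3 enough to make it signal without a trigger, which probably loosens the closed NACHT domain. Yours matches empty vector until nigericin arrives. It is therefore a tethered protein that still needs activation, and such constructs are expected to stay sensitive. Golgi localization alone does not change that.

I would finish the experiment this way.

1. Plate the tethered line, an untethered wild-type line and the empty-vector line together, with replicate wells.
2. Give them vehicle or a series of MCC950 concentrations spanning 0.1–10 µM, half an hour before priming and induction. Extend the series downward if the lowest dose already blocks most release.
3. Follow your existing induction schedule, then add nigericin for an hour with the drug still present. Leave a parallel set unstimulated.
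4. Measure supernatant IL-1β. Check that the drug alone leaves cell health and construct expression unchanged.
5. Divide each treated value by the nigericin-stimulated vehicle value for that same construct, and multiply by 100. This keeps differences in overall output between lines from looking like differences in inhibition.
6. Repeat with independent cultures, and plot each repeat along with the mean.

Show the unstimulated values and the Golgi staining beside the curves, because they tell an examiner what kind of construct this is. If the inhibition reproduces, write that nigericin-induced IL-1β release through this Golgi-tethered NLRP3 is MCC950-sensitive in mouse macrophages. That claim does not require a wider drug panel or an ATP-binding mutant.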